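Pathologists stain for bacterial products in the colon wall to detect a failing barrier. Apply a rhesus macaque cutoff to healthy African green monkeys, though, and you diagnose disease. Their normal level is higher, perhaps because they hold such material harmlessly in place.

Yeast screens use small volume gain before commitment to division to flag cells that commit too soon. They also catch slow growers whose timing is perfectly normal. Each cutoff sorts partly by a trait nobody meant to measure.

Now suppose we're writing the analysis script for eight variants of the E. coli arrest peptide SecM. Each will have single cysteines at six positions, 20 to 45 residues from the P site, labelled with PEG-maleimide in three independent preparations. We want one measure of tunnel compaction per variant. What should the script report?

Average the raw signals, and you fold each subject's natural level into its score, so that low responders look special. Our version of the species baseline, or the growth rate, is labelling outside the tunnel. It happens that extended variants of this peptide plateau around 25%, against 40–50% for compact wild type. Their weak outer signals could drag down the average and put them top of your compaction list.

So have the script report where labelling falls relative to each variant's own plateau. Estimate that plateau from the flat outer positions, divide through, and work inward to 20, returning the interval that crosses one half. Around 21–25 protected residues means extended here, and 31–35 means compact.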